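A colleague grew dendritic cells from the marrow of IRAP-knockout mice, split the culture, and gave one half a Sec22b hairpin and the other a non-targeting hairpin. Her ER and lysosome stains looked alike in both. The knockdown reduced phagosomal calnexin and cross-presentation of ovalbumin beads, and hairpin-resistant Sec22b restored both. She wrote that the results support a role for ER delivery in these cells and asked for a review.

A hasty review would wrongly blame this defect on lost insulin-regulated aminopeptidase (IRAP). In cells that express it, Sec22b shRNA can nearly erase IRAP/syntaxin 6 storage endosomes while sparing ER and lysosome stains. Since losing IRAP itself hastens phagosome maturation and weakens cross-presentation, one would normally plot both markers against each cell's remaining Sec22b. Here, however, both groups lacked IRAP from the start, so its loss cannot explain their difference. She measured delivery directly and rescued the defect. Her interpretation is reasonable for these cells, and she should proceed as written.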